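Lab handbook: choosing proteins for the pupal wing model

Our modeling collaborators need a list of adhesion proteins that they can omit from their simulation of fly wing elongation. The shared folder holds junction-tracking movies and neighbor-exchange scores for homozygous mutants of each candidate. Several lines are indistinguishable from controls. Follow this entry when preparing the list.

1. Mark normal-looking homozygotes as unresolved, because loss everywhere can preserve the balance between competing junctions.
2. Make small, marked clones of the same allele, so that neighbors differ.
3. Classify exchanges by mutant position (losing contact, gaining contact, or surrounding) and by one or both cells per pair, because pooling hides effects.
4. Compare each class's failure fraction with internal wild-type groups and homozygotes, to expose defects specific to mixtures.
5. Recommend omission only when all well-sampled classes look normal. Otherwise, the model may lose an influential protein.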